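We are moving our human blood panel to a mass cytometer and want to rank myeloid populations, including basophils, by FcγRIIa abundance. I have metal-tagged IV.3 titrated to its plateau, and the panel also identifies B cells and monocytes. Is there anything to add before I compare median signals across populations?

**Best answer:** People usually read saturating IV.3 as FcγRIIa alone, but it also binds FcγRIIb, whatever its label. That inflates IIb-rich cells such as basophils, and diluting it undercounts IIa.

In every measurement tube, give cold cells in azide buffer a validated Fc block, then unlabeled, aglycosylated 2B6 (N297Q) at 10 µg/mL for about 15 minutes to cover FcγRIIb. Add IV.3 without washing.

Experience varies between labs, so compare with and without 2B6. B cells should fall near background while monocytes hold steady. If B cells stay positive, increase 2B6.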